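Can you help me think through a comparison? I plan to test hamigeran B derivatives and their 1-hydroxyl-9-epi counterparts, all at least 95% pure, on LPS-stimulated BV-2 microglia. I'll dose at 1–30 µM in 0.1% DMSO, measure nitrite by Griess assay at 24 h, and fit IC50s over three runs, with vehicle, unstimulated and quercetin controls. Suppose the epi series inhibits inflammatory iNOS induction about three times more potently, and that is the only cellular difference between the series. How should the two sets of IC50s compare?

The epi series should give IC50s about one third of those of the matching hamigeran B derivatives. For example, a parent at 15 µM would have an epi counterpart near 5 µM, with its curve shifted left by about half a log unit.

Nitrite accumulating over 24 hours in LPS-stimulated BV-2 cultures comes mainly from newly induced iNOS, so it follows the amount of enzyme made reasonably well. Even if that relationship is not perfectly linear, it is the same for both series, and a threefold shift in the concentration needed to suppress induction carries through to the nitrite curves.

Dead or damaged cells also make less nitrite, so it is natural to wonder about toxicity. To create a false advantage, however, the epi compounds would have to be more toxic than their partners, and you have specified that iNOS induction is the only cellular difference. Shared toxicity could narrow the gap only if it were substantial around the IC50s, and nothing you describe suggests that. The DMSO is also low and matched across wells.

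Express nitrite relative to LPS plus vehicle after subtracting the unstimulated baseline, fit each run separately, and compare log IC50s within each compound pair, using quercetin to track consistency between runs. Your 1–30 µM range will bracket both values when the parent lies between roughly 3 and 30 µM, and three consistent runs should resolve the threefold difference.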